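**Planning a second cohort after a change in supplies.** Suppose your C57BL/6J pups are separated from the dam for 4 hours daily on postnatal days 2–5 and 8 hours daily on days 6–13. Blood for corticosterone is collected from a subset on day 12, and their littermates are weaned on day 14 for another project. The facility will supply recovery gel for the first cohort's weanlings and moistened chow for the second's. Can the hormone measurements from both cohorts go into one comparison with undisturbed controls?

**What to consider.** Weaning food matters when pups on this schedule are weaned on day 14 and measured on day 21. At that age, recovery gel alone leaves them underweight with raised corticosterone, while moistened complete chow leaves them near dam-reared values. Cohorts fed differently would then have received different treatments.

Your blood is collected on day 12, two days before either food is offered. What the littermates eat afterward cannot alter those samples, so the supply change has no bearing on this comparison. You need no extra diet group and no correction.

**What to do.**

1. Include separated and control litters in each cohort.
2. Collect blood at the same time of day, with the same handling and the same timing relative to the separation session.
3. Spread both groups and both cohorts across assay plates.
4. Average the pups within each litter, since the whole litter receives the treatment.
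5. Analyze both cohorts together, comparing separated and control litter means with cohort as an ordinary blocking factor.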